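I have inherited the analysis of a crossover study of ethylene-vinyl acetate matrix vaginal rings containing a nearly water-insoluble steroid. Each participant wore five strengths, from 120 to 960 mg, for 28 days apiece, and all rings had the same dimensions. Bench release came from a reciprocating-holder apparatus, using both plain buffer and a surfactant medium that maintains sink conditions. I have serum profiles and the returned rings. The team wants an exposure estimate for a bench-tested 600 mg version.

My first instinct is to scale exposure by the surfactant results, but that assumes the polymer controls release in the body too. These rings sat in roughly 0.5–0.75 mL of fluid. If the steroid saturates that despite being absorbed, delivery stops growing above some loading, however well the instrument separates the strengths.

I will therefore overlay the buffer curves first. Overlap would warn me, though it might only mean that the tubes saturated. The returned rings matter most, so I will have them extracted and subtract what remains from their starting content. If two or more upper strengths lost about equal masses, far below sink release and with most drug left over, I have a ceiling. I cannot borrow its height from silicone progesterone rings, because my material differs and the supporting evidence is narrow and indirect.

Next I will fit every surfactant profile to P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)). I need samples inside eight hours to pin down the burst, P0. A is the fast pool, and B is the loading less P0 and A.

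With the amounts frozen, I will divide both rates by (1 + γ) and find the γ that gives the mean 28-day loss. Five strengths mean five separate solutions. Pooling them would erase the very plateau I need to represent. I can then try a quadratic of γ against loading, read off 600 mg and slow that ring's bench curve accordingly. I will not go outside the worn range.

The slowed rates will drive a population pharmacokinetic model fitted to serum levels and individual losses together. It needs distinct burst and sustained absorption rates, log-normal variation in γ, and each woman's periods linked.

Before reporting, I will hide a middle strength, refit and predict it. I want both area under the curve and peak within 10%, and I will watch the peak especially closely.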